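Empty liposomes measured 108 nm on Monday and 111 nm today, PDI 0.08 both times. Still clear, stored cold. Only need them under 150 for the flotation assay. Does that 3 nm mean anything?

No, a 3 nm difference is within normal run-to-run variation for DLS. An unchanged PDI of 0.08 and a clear suspension give no hint of aggregation or fusion, and you're comfortably under 150 nm, so go ahead with the flotation. Keep them cold without freezing, and remeasure only if they turn hazy or sit for another week or so.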